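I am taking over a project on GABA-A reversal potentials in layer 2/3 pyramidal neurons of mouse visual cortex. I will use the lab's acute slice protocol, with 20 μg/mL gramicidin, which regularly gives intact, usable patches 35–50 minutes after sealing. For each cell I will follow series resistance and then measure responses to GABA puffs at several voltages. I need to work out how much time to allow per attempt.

Is there any reason to drop a slow seal early? There would be if I were patching these neurons blind in living mice with fresh, warm gramicidin at 80 μg/mL. Successful patches there get to roughly 50 MΩ within 10 minutes, and the working rule is to restart if resistance is still above 100 MΩ. Even there, restarting hasn't been shown to beat waiting, since slow patches may be abandoned or lost before they mature.

My cells are the same type, but I have slices, a quarter of that concentration, and a protocol that regularly delivers at 35–50 minutes. That last fact decides it. A 10-minute limit would throw away the very patches this protocol depends on.

So I'll prepare the solution as the lab always does, seal, and follow series resistance as it falls. I'll watch for a sudden, lasting move of the reversal potential toward 0 mV, which would signal rupture with a high-chloride pipette. I'll allow up to an hour per seal and record when access is stable.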